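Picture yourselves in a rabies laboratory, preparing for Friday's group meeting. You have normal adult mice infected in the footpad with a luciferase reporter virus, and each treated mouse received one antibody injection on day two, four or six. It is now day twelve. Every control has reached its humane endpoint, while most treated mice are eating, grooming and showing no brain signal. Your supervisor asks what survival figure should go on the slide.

Write "alive at day twelve, final outcome unknown." A mouse whose disease has been postponed looks just like a protected mouse today, so good health should barely move your forecast.

Virus can keep replicating in that foot while the antibody decays. The fraction left is 0.5 raised to the power of days since dosing divided by half-life. Rebound can come two to three weeks after dosing, when a thirteen-day half-life still leaves roughly half to a third. Lasting control can require host immunity, and even a normal immune system may fail to deliver it.

So, above all, follow these mice for months, because deaths can come more than two months after infection. Keep imaging foot, spine and brain, and treat rising brain signal as a warning. Use treated mice lacking adaptive immunity to gauge simple delay, and check apparent cures by quantitative RT-PCR.

Which dosing day wins? Expect the earliest. But results on timing and durability are mixed across laboratories, so check long-term survival separately for each day. And none of this ever justifies delaying human post-exposure prophylaxis.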